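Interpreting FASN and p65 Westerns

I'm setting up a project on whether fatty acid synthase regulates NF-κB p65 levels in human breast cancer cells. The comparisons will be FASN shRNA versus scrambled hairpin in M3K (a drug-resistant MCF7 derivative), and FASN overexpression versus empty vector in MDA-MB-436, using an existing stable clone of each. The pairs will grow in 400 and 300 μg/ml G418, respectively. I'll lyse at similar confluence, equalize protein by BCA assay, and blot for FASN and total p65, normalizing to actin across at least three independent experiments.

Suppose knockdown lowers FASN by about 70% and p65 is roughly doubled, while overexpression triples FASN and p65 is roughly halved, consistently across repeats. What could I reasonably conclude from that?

The main thing to weigh is that each comparison rests on one stable clone. Clones can differ twofold in a protein through integration site, founder variation or adaptation, and repeated lysates would faithfully reproduce that difference. With only one pair, I'd take that quite seriously. Here, though, chance would have to raise p65 in the knockdown clone and lower it in an unrelated overexpressing clone, each time opposite to FASN. That isn't impossible, but it is less economical than one shared relationship. A hairpin off-target effect also couldn't explain the overexpression result. Adaptation to sustained changes in FASN would still be a consequence of FASN, although an indirect one.

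The different G418 concentrations don't trouble me, because each clone is compared with its own control at the same concentration. You might also wonder whether altered lipid metabolism shifts actin. To produce these ratios, actin per microgram of protein would have to halve in one pair and double in the other. That is unlikely, and with loading equalized by BCA you would see it in the raw bands.

You could reasonably conclude that the data support FASN negatively regulating total p65 abundance in these two breast cancer models: roughly 70% knockdown doubles p65, and threefold overexpression halves it. Report each change against its matched control and state that single clones were used. An shRNA-resistant rescue or an acute knockdown with an independent sequence would be the natural way to strengthen that conclusion. The blots don't tell you whether the effect is direct, requires FASN catalysis, or acts on p65 synthesis or turnover. They also don't establish altered NF-κB activity, since much of p65 is held in the cytoplasm by IκB, so that claim would need a reporter or target-gene measurements.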